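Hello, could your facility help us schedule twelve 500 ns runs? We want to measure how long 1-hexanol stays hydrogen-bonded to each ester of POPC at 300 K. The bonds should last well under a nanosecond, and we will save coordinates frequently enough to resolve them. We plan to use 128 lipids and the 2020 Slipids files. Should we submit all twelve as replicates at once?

Run length is the customary worry, but yours far exceeds the expected lifetimes.

The difficulty is that every replicate shares one description of the binding sites. If refining a nearby region has displaced those sites, repetition only makes a biased answer more precise.

Your sites adjoin the glycerol, so twelve runs could agree on misleadingly similar lifetimes. The 2020 files improve headgroup and glycerol order but, probably as a side effect, make POPC's esters equally deep, split the sn-1 C2 and C3 hydrogens and roughly quadruple that chain's order error. Area per lipid doesn't reveal it.

Book two solute-free 200 ns runs first, one original and one updated, both with 1.4 nm cutoffs. We'll check upper-chain order against NMR, splitting above 0.02, and whether sn-1's ester is deeper beyond block-averaged error. Assuming these favor the original, give it eight of your replicates. Keep four for the update, since whether the lifetimes depend on the version is still unknown.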